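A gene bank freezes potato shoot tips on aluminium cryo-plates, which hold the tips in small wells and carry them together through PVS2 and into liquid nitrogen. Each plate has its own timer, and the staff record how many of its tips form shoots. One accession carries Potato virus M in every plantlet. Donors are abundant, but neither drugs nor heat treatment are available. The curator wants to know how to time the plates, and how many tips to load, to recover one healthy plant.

The usual choice is the time that gives the most shoots, but protection that saves the meristem probably also saves infected cells beside it.

A useful tip must both regrow and lose the virus. If r(t) is the fraction regrowing after t minutes in PVS2 and freezing, and c(t) is the clean fraction of those, the yield per tip is y = r(t) × c(t).

For a stubborn virus, expect c to be near zero at the regrowth optimum. Short exposure and moderate overexposure lower r while leaving c near zero. Only at extreme exposures, where r falls to about 3–5%, does c seem to become appreciable. The best yield therefore lies where almost every tip fails. Freezing remains necessary, perhaps because it finishes off stressed infected cells.

Among n independent tips, the chance of no clean plant is (1−y)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−y). Assuming y = 1/60 gives about 180 tips for a 95% chance of success. Load more, since y is uncertain.

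The procedure follows from this.

1. Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours.
2. Give pilot plates 120, 135 and 150 minutes in PVS2 at 22°C, since regrowth can collapse within 15 minutes.
3. Freeze them in liquid nitrogen for an hour. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature.
4. Hold overnight on 0.6 M sucrose, then move to recovery medium, with a week of darkness.
5. Run the full batch at the time leaving a few percent organized shoots, ignoring tips that merely stay alive.
6. Test all regenerants by RT-qPCR after three months, and negatives again after three greenhouse months.

The evidence is slight, the mechanism is unproven, and plates may shift the timing, so let your pilot and assays decide.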